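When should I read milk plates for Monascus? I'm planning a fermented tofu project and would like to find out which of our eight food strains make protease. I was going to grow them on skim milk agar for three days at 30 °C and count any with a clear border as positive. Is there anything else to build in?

A clear border counts as a yes, but its absence doesn't settle a no. Aspergillus oryzae grows over its halo at that temperature, and your strains might too. Use nitrate-free milk agar with a known producer, read on days 2 and 3, then outline the colonies and reread after a week at 4 °C. That works for A. oryzae, without being demonstrably the best timing, and needs checking in Monascus. If new borders emerge, hold all eight alike. Go to supernatant assays for negatives you care about, or if growth continues in the fridge.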